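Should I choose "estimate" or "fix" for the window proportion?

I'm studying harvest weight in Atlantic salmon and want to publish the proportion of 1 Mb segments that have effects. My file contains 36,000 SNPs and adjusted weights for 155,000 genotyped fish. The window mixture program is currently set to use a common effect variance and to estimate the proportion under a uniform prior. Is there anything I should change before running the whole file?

Best answer: Leave it on "estimate" and run the whole file.

The choice turns mainly on how many records you have relative to SNPs. Where markers are in enormous excess, windows without causal loci can get included, probably by explaining residual noise, and the estimate may climb toward 100%. The "fix" option is useful there, because you can supply a value learned from an evenly reduced marker set. With 155,000 fish against 36,000 SNPs, you have no such excess, and estimating directly also carries uncertainty in the proportion through to your other results.

Your variance setting is right too. If every segment had its own variance, the program could mute a segment without excluding it, and the proportion would be hard to learn.

Do the ordinary convergence checks by starting one run low, say at 0.04, and another high, say at 0.4. When both sample the same distribution, publish its mean and credible interval. State your window size and priors as well, because readers need them to interpret the figure.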